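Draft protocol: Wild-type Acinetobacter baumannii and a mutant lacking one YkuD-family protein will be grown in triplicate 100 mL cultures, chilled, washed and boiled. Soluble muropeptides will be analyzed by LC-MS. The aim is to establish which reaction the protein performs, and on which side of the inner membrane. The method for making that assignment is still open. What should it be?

Comments: This samples pieces released from a polymer. Such pieces preserve edits made to the polymer, which can be confused with edits made after release.

Here a periplasmic L,D-transpeptidase shortens stems in the wall, and a cytoplasmic L,D-carboxypeptidase shortens them during recycling. Losing either shifts soluble anhydromuropeptides toward tetrapeptide, so reading them as substrate and product would overcall the carboxypeptidase. Base the assignment on these steps instead.

1. Quantify UDP-MurNAc-tetrapeptide in the extracts. Accumulation supports a missing carboxypeptidase.
2. Purify sacculi from both strains and digest them with muramidase. Loss of 3-3 cross-links and tripeptide stems supports a missing transpeptidase.
3. Block import by deleting ampG in both backgrounds, then analyze cells and supernatant. Assign the activity to the cytoplasm if the anhydro-tetrapeptide difference disappears, and suspect action before import if it remains.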